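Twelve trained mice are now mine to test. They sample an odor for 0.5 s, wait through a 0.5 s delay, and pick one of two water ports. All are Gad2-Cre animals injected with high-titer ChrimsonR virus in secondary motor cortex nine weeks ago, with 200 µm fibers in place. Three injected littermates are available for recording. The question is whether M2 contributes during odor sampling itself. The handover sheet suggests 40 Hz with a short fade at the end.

Suppose I follow the sheet and accuracy drops. I would not know whether M2 was needed for sampling or for the delay, because driving interneurons that fast can leave cortex suppressed after the last pulse. Fast channel and synaptic decay do not guarantee fast recovery of the network. The fade is there to soften rebound and may do nothing for this. A quarter of the proposed rate could already silence M2.

First, I will meter 2 mW of 635 nm light at the end of the patch cable and program 2 ms pulses at 10 Hz. This is a starting guess that has not been widely checked.

Second, I will record from the littermates while they are awake, since their expression time matches. The optrode tip will sit 200–300 µm beyond the fiber. Each repetition will contain about 4 s without light, 0.5 s of stimulation and several more seconds of darkness, with about 20 repetitions per setting.

Third, I will compare 5, 10, 20 and 40 Hz. For units that are inhibited, I will tabulate S = 1 − (rate under stimulation / baseline rate), along with interpulse spiking, rebound and recovery time.

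Fourth comes the real decision. I want the lowest frequency with S near one, and I want firing restored early in the 0.5 s delay. I will reduce the frequency if silence eats into the delay and increase it if cells recover between pulses. If those demands conflict, power and pulse length are next to vary.

Fifth, this calibration covers M2 only. A collicular follow-up would need its own, beginning at 20 Hz. Joint silencing on one laser would run at the lesser rate, with the underdriven region labeled as partially silenced and individual-region comparisons run to match.

Last, I will scatter trials with intertrial light through the sessions. I expect no change in port choice, but that control alone cannot tell me the delay was spared.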